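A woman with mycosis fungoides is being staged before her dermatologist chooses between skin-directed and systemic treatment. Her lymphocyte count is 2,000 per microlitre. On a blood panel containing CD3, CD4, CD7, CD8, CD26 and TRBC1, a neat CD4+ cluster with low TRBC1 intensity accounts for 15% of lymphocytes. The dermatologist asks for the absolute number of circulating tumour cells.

Question 1. Should you report 300 tumour cells per microlitre?

No. That multiplication assumes clonality, but benign cells often form artefactual dim clusters when TRBC1 is the only isoform stained.

Question 2. What must precede the count?

Gate αβ cells by other features, such as CD7 or CD26 loss, and co-stain TRBC1 and TRBC2. Look for over 85% of one isoform among at least 200 events, or obtain an independent clonality assay.

Question 3. What can the dermatologist be told today?

The subset is indeterminate, and blood involvement is neither established nor excluded.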